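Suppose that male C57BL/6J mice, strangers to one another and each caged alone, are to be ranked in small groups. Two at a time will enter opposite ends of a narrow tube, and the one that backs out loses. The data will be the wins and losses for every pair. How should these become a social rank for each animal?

Every contest yields a winner, so even coin flips generate an order. A rank therefore means something only if it repeats. In such males, a week of tube contests alone leaves ranks unstable, whereas they are steadier after home-cage resident-intruder encounters. Evidence is limited and labs' results differ, so test repetition yourself. Run two round robins daily for at least seven days, and accept a group whose ranks stay unchanged for at least four round robins. Otherwise, withhold its ranks, have every pair meet once in each member's home cage, and retest.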